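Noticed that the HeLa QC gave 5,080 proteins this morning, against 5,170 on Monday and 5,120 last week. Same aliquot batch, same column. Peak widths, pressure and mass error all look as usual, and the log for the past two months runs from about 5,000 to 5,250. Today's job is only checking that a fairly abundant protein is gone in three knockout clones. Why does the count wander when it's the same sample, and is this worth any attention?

No, this needs no attention. Today's 5,080 is less than 2% below Monday and sits comfortably inside your two-month range, with normal peak widths, pressure and mass error. Go ahead and run the clones.

The count wanders because the last few hundred proteins are barely detectable, often resting on one weak peptide. Small differences in spray, injected amount and retention time move them just above or below the threshold. If you use data-dependent acquisition, the instrument also picks a slightly different set of precursors each time. The 1% false discovery cutoff is then recalculated for every search, so the boundary itself shifts a little.

None of that affects a fairly abundant protein. What matters more today is carryover, which could make a true knockout look incomplete. Run a blank, then the three clones, and the parental control last. Look for several unique peptides that are clear in the parent and absent from the clones, checking the extracted chromatograms with match between runs and imputation turned off. If peptides persist, see where they lie relative to the edit, since a truncated product can survive.

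The QC would deserve a look if it fell clearly below 5,000 and stayed there on reinjection, or declined steadily over five or six runs. For now, just log it.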